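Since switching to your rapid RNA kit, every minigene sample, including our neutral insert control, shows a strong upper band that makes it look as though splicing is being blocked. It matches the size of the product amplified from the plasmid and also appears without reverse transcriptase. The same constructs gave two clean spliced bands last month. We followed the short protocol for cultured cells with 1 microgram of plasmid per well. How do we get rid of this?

That band is plasmid DNA carried over into the RNA, and a DNase digestion in solution should remove it. Unspliced RNA would give the same size, but would not amplify without reverse transcriptase. Rapid preps can let through a good deal of plasmid, and on-column digestion alone often fails to clear it from transfected cells.

You can rescue the RNA you already have. Treat up to 5 micrograms in 50 microliters with about 2 units of RNase-free DNase in its own buffer for 30 minutes at 37 °C, then add the same amount again for another 30 minutes. Remove the enzyme with a cleanup column or inactivation resin, since heating with magnesium present damages RNA. Try two or three samples first, including the neutral control, and run them with and without reverse transcriptase beside a water control. You should get your two spliced bands back and empty no-RT lanes.

For new transfections, reduce the reporter to about 100 to 250 ng per well of a 24-well plate, scaling for larger wells. Rinse the cells twice with PBS before lysis, avoid overloading the prep, and make the DNase step routine. Keep PCR to around 25 cycles, because traces of plasmid will eventually amplify even after a good digestion.

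If the water control shows the band, plasmid or old PCR product has contaminated your reagents, so replace them and set up away from the miniprep bench. If only the RNA samples still show it, cut the plasmid within the intron with a restriction enzyme that spares both spliced products, then repeat the DNase. Failing that, return to your previous extraction method or use TRIzol followed by DNase. A faint band that remains only with reverse transcriptase is probably real unspliced RNA, which is common with minigenes.

Rerun the affected samples before quantifying them, as the plasmid competes in the PCR and may distort the ratio of the spliced products.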